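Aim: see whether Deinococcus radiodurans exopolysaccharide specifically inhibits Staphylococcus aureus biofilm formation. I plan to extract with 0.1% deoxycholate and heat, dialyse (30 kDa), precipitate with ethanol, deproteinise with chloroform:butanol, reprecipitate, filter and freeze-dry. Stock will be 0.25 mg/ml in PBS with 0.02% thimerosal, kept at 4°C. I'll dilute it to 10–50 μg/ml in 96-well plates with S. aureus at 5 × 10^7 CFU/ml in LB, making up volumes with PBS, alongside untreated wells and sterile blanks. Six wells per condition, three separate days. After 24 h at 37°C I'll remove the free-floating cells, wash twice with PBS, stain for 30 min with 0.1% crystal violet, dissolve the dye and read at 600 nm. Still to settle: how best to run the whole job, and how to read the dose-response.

Let's follow the material from culture to well. Deoxycholate and heat release polysaccharide along with other cell contents. Dialysis removes small molecules, chloroform:butanol removes most protein, and the ethanol precipitations leave residual detergent largely in the liquid. Deoxycholate could affect attachment, but after all those steps little should remain.

Then we dissolve the powder in 0.02% thimerosal, and nothing downstream removes it. That is 200 μg/ml of preservative alongside 250 μg/ml of polysaccharide. Our 10–50 μg/ml doses are 25-fold to fivefold dilutions, so they deliver 8–40 μg/ml thimerosal. Staphylococci are inhibited at roughly a few μg/ml or less. LB components and the heavy inoculum may bind some of the mercury compound, but we can hardly expect them to rescue growth across this range. Our untreated wells receive none.

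Now we follow the cells. Those that never grow leave little on the plastic, and we discard the broth that would have shown us why. Crystal violet then gives the same low reading for poisoned cells as for healthy cells that cannot attach. Because preservative and polysaccharide rise together, even a neat dose-response cannot separate them.

As planned, we will most likely see staining near the blank at most or all doses, caused by thimerosal and telling us nothing about the polysaccharide. We should make the stock without preservative, filter-sterilise it, check carbohydrate recovery and freeze aliquots. We then give every well, including controls, the same PBS volume and LB strength, and measure growth curves and viable counts alongside staining. Any existing stock needs a matched thimerosal-only series to expose the problem, although subtraction cannot recover an effect from cells that never grew. With the clean stock, we can read falling blank-corrected staining as specific biofilm inhibition at those doses where growth remains unchanged.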